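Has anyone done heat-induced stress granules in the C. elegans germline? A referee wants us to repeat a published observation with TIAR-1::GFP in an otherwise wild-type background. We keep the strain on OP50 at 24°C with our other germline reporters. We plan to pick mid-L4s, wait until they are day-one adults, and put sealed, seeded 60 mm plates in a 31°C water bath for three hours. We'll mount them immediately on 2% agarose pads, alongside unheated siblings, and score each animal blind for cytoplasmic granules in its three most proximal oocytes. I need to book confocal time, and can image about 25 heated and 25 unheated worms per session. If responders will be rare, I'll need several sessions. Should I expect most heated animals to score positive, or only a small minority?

We will be scoring GFP becoming concentrated into spots against a diffuse background. TIAR-1 is a TIA-1 family RNA-binding protein, and such proteins condense when heat inhibits translation. Three hours at 31°C is a substantial stress for the worm germline, and a water bath warms sealed plates early in that period. Because this is a general physiological response, we expect similarly staged animals to behave much alike.

Could growth at 24°C blunt it? Warm rearing can increase heat tolerance, but 24°C is within the fertile range, and we are still stepping up seven degrees to a temperature well outside it. That gives us little reason to predict rare responders. Warm maintenance also tends to limit germline transgene silencing, which helps us see the signal. Granules can dissolve during recovery, but we are mounting immediately, and the three proximal oocytes are large, accessible cells.

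We should also consider spots that have nothing to do with heating. Oocytes arrested after sperm depletion form large RNA-protein granules, but day-one hermaphrodites should have plenty of sperm. Starvation is unlikely on seeded plates, and autofluorescent gut granules lie outside the oocytes in a confocal section. Some TIAR-1 may sit in ordinary P granules, for which the blind-scored siblings give us a baseline. Time on the pad remains a practical risk, since a long wait could stress the controls while allowing heated animals to recover.

We should expect most heated animals to score positive, and I am fairly confident of a clear majority, though not of an exact percentage. With 25 per group, that contrast should be evident, so book one session. Stagger the plates and mount small batches so that each worm is imaged within about ten minutes of mounting.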